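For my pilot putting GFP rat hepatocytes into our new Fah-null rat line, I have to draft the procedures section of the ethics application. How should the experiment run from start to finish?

I would write it in this order, with doses and endpoints agreed with your vet.

1. Maintain rats on 5 mg/L NTBC water, allocating about six to transplantation and three to vehicle.
2. Calibrate fixed NTBC cycles in small, additional untransplanted groups, since weight tracks liver injury poorly in rats. Try 7 days at 0.2 mg/L, then 4 at 5 mg/L, checking ALT and AST. Slightly longer low-dose phases can kill.
3. Isolate hepatocytes from syngeneic GFP donors under terminal anaesthesia, requiring over 80% viability. Include an immunosuppression option, since GFP itself can provoke rejection.
4. One week into cycling, inject 1 to 2 million cells intrasplenically under isoflurane, with perioperative analgesia. Continue cycling throughout.
5. Weigh and score daily, restoring full NTBC early for 10% loss or clinical decline. Bleed monthly for liver biochemistry.
6. Euthanise at 20% loss, or for marked lethargy, jaundice, bleeding or neurological signs, and necropsy.
7. At 12 weeks, euthanise and collect blood, liver and kidneys for histology and GFP/FAH quantification.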